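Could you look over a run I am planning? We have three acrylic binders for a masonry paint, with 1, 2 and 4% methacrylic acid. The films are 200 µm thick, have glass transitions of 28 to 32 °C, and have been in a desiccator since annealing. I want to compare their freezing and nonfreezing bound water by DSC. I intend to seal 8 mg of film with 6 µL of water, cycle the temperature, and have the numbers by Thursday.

Your films would meet water for the first time in the pan, and that probably leaves too little time for it to penetrate. Even with cycling, expect total bound water to come out low by roughly a sixth to a half. The freezing bound peak may be absent altogether, which you could mistake for a property of the binder. Give up Thursday and allow a week for soaking.

1. Cut pieces of equal thickness and annealing history, and record their dry masses.
2. Immerse them in excess deionized water at room temperature for seven days. This step matters most.
3. Weigh companion pieces every day. If any binder is still gaining at the end, compare all three at one stated soak time.
4. Seal each soaked piece in a hermetic pan. Its loaded mass minus its dry mass is its total water.
5. At 5 °C/min between −60 and 60 °C, heat, cool and heat again. Analyze the cooling scan that follows, because free and freezing bound water melt together on heating.
6. Integrate the sharp free-water exotherm near −20 °C and the bound-water signal at about −40 to −50 °C. Your acid comonomer may split the latter, so count both parts.
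7. Divide each heat by the crystallization enthalpy to get a water mass, and state the value used. The conventional 334 J/g inflates total bound water, since water at −20 °C releases only about 290 J/g.
8. Subtract free water from total water to get total bound water. Subtract freezing bound water from that to get nonfreezing water. Report each per gram of dry polymer.

Confirm that bound water roughly follows the weight gains, and extend the soak for any binder lacking a cold peak. Support for this schedule comes from a narrow range of acrylics. If you later want a shorter soak or a long, hot hold, check it against week-soaked pieces first.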